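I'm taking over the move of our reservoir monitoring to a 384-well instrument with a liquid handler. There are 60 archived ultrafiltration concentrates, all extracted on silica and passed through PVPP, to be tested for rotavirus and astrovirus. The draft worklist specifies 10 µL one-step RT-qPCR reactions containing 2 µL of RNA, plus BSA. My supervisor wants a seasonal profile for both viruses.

Shrinking the wells leaves the extract at a fifth of the reaction, so any humics that escaped the columns will be just as concentrated. I can't count on BSA, which may win back a cycle or nothing. The important edit is adding T4 gene 32 protein, a single-strand binder thought to aid reverse transcription. In inhibited extracts it can bring Ct forward by five or more cycles.

I want it at 25 ng/µL, with non-acetylated BSA at 400 ng/µL. The robot can't dispense such tiny amounts per well, so a 400-reaction batch gets 10 µL of 10 mg/mL gp32 and 80 µL of 20 mg/mL BSA. Standards share that batch.

The recipe is lightly tested, reports from other labs conflict, and a tolerant master mix might gain little. My first plate will hold target-spiked extracts and spiked water in triplicate, with no additive, BSA, gp32, or both. I'll adopt whichever fails least and lags water least.

Afterward, every sample still gets a spike control for each virus. Lags beyond roughly two cycles mean dilution or further cleanup and a rerun, and unresolved negatives go down as inconclusive.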